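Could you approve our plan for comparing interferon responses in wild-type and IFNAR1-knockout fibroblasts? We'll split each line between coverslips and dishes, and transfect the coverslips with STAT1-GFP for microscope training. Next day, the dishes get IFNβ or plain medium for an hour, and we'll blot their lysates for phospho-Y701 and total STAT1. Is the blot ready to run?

Whenever a plan includes extra copies of a signaling protein, I check whether they supply the readout, because a protein in excess can be modified without its usual trigger. Overexpressed STAT1 sometimes acquires Y701 phosphorylation even without IFNAR1, shrinking the apparent induction and making defective cells look competent.

For that to happen, though, the excess has to be in the cells you lyse. Your plasmid goes only onto the coverslips. The dishes contain untransfected cells with their own STAT1, which is the design most likely to give a band only in stimulated wild type.

Go ahead as written. Divide phospho-Y701 by total STAT1, then treated by untreated, and expect well above one in wild type and no induction in the knockout.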